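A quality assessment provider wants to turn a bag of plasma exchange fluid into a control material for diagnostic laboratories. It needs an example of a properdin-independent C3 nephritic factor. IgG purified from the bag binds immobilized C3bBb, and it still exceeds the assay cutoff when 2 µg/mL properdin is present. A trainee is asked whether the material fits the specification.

Staying above a binding cutoff with added properdin is common to both independent and properdin-inhibited antibodies.

Question 1. Why can the trainee not approve the material yet?

Answer. It might be an inhibited antibody, which binds detectably at this low properdin concentration but stabilizes poorly, if at all, in normal serum. Its subtype is still undetermined.

Question 2. Which experiment decides?

Answer. Add the IgG to normal and properdin-depleted serum, build convertases on rabbit erythrocytes under C5 blockade, and then develop lysis. Compare each time course with its own control after that control reaches background. Clear stabilization in both sera indicates independence, while stabilization only in normal serum indicates dependence. Strong activity in depleted serum with little in normal serum indicates inhibition.

Question 3. How can binding support the decision?

Answer. Test zero, 0.5–4 µg/mL and preferably higher properdin concentrations. Subtract C3b-only signals, normalize to zero properdin, and fit a three-parameter logistic curve. Inhibited antibodies tend to reach half-maximal inhibition at lower concentrations. No threshold is validated, so run functionally typed IgG alongside.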